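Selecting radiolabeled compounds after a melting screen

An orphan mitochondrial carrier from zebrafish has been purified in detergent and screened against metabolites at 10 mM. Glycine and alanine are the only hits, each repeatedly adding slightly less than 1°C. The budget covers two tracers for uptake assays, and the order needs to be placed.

Hold the order until you have checked specificity. Even at 10 mM, these amino acids can nonspecifically add about 0.5–1°C, however consistent the repeats or quiet the remaining screen.

Melt the target and several carriers with known, unrelated substrates in matched conditions, using each hit at 10 and 50 mM. Subtract each protein's compound-free Tm. Buy a tracer if its compound shifts only the target, or shifts it well beyond the others. If all respond similarly, spend the money on a wider library, because you have no convincing candidate yet.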